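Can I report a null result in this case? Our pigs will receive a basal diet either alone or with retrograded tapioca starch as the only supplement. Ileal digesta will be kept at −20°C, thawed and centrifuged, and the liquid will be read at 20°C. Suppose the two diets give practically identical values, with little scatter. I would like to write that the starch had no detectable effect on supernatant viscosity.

**Best answer:** Yes. A flat result needs a second look when pigs have eaten barley β-glucan extract. Their thawed ileal supernatant resembles the control until both get 10 minutes at 80°C, after which it is at least several times thicker. Your only supplement is retrograded tapioca starch, and heating uncovers no effect of that ingredient, so the ordinary measurement supports your sentence. Keep the word "supernatant", since insoluble starch leaves with the pellet. State how the digesta was stored, and report no detectable effect.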